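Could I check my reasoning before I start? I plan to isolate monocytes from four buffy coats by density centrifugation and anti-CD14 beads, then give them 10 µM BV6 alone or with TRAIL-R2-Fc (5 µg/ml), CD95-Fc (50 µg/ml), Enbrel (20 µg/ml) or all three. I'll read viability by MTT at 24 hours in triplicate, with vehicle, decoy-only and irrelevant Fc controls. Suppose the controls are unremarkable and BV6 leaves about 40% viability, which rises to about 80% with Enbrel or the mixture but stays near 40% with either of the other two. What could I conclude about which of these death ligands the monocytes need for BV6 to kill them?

Let's put the numbers on the board. BV6 costs us 60 points of viability, and Enbrel gives back 40, about two thirds of the loss. Adding the other two decoys gives nothing further. That fits how BV6 works: it depletes cIAP1 and cIAP2, which can both promote TNF production and turn TNF receptor 1 signalling towards death.

We should first ask what Enbrel catches. It is TNF receptor 2 fused to Fc, so it binds lymphotoxin-alpha as well as TNF. For that to change our reading, lymphotoxin would have to supply much of the death signal. It comes mainly from lymphocytes, which we have largely removed, whereas monocytes readily make TNF, so this is unlikely.

Next, could the other decoys simply have failed? These are generous concentrations against the small amounts of ligand monocytes should produce, so active preparations ought to give at least partial rescue if either ligand were essential. The mixture also argues against a substantial contribution hidden behind TNF. Showing that each decoy blocks its recombinant ligand on sensitive cells would secure those negatives.

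Finally, MTT measures metabolism, so could Enbrel just be making the survivors more active? It would have to double their signal, while doing nothing in the decoy-only wells, and the irrelevant Fc control argues against Fc receptor stimulation. Real rescue is much more likely.

So we can conclude that most BV6 killing under these conditions requires endogenous TNF, very probably from the monocytes themselves, with no detectable requirement for TRAIL or CD95 ligand. A TNF-specific antibody would formally exclude lymphotoxin. We cannot assign the remaining 20 points, which could reflect incomplete neutralisation or a ligand-independent effect, and we have not shown whether the death is apoptotic or necroptotic.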